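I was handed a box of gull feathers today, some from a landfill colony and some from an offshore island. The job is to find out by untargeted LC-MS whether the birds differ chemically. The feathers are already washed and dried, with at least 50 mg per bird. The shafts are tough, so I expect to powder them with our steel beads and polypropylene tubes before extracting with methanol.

A rushed result could blame the landfill for plastic additives from my own tubes. Beads scuff even good polypropylene, and methanol pulls contaminants from the scuffs. I could filter those peaks out, but any feather signals they suppressed would stay lost.

So I'll shake the dry powder into a clean, preweighed tube, leaving beads and stuck material, and reweigh before adding solvent. Losing some is fine, because I'll divide intensities by the mass that arrived. For feathers this is only a reasonable extrapolation, so I'll check whether mock-transferred blanks run cleaner than blanks extracted where they were milled.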